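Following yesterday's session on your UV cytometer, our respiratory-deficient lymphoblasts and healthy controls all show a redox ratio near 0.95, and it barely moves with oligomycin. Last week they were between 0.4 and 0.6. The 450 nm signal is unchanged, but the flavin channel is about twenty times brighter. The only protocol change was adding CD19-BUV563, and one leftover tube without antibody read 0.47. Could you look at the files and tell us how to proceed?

The CD19-BUV563 is almost certainly spilling into your flavin channel. I don't have the files here, but your numbers make a strong case. The dye is excited by UV and emits near 563 nm, within the broad flavin emission, and your unstained tube read normally. A twentyfold increase in flavin signal also takes a flavin/(NAD(P)H + flavin) ratio from 0.5 to 0.95, just as you saw. Antibody fluorescence doesn't respond to oligomycin, so it holds the ratio nearly still.

For the next run, I'd do the following:

- Drop CD19 if these are pure lymphoblast lines, since scatter and singlet gates should be enough.
- If you need it, switch to a red-excited conjugate such as APC or Alexa Fluor 647. Avoid FITC, PE and other UV or violet dyes, including viability stains, near your two measurement channels.
- Split one control sample into unstained, BUV563 and replacement antibody tubes. This confirms the cause, and the replacement should match the unstained cells in both channels.
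- Keep last week's detector settings, and include healthy cells with about 1 µM FCCP and, separately, 1 µM rotenone. These should raise and lower the ratio, respectively. Your deficient cells may still respond only weakly, which would be expected.

Yesterday's 450 nm data are probably usable. Analyze them uncompensated, confirm that the antibody-free tube matches its stained counterpart, and report the oligomycin response as the change in median NAD(P)H fluorescence. Healthy cells should brighten more than deficient ones.

I wouldn't try to rescue the ratios by compensation or subtraction. True flavin fluorescence is only about 5% of that channel, so a small correction error would be as large as the signal you want, and CD19 levels vary between cells and lines. Repeat those measurements with fresh cells from culture, since washing won't remove bound antibody, and keep an antibody-free tube for each line whenever you change the panel.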